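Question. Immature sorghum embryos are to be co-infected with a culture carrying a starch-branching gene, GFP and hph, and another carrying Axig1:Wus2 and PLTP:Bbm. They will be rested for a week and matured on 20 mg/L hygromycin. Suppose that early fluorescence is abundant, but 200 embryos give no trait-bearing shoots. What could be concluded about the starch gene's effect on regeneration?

Model answer. The design asks a protein made in one cell to act in another. Since only some of it gets there, an amount adequate at its source may be inadequate next door.

Here, cells receiving only the starch construct depend on neighbours for WUS, which is expressed from the weak, auxin-inducible Axig1 promoter. Such a mixture can give no plants even with a harmless construct, probably because WUS is too scarce. Fluorescence establishes delivery alone, so calling the starch gene harmful would be unjustified.

Separate delivery calls for strong Wus2 expression, however well Axig1 performs in single vectors. Rather than adding embryos, repeat with PLTP driving both Wus2 and Bbm, mixing nine parts trait culture to one part morphogene. Include a reporter-only construct, which should give roughly 10–12 independent, morphogene-free events per 100 embryos. Suspect the starch gene only if that control regenerates and the starch construct still fails.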